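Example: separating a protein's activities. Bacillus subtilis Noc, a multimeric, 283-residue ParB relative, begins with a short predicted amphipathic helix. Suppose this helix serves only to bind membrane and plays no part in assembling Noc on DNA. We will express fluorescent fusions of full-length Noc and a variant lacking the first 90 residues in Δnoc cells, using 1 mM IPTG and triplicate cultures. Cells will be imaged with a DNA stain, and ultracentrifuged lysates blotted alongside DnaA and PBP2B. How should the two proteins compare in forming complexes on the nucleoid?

Deletion analysis works best on modular proteins, where a targeting segment can be removed while neighbouring domains stay intact. It relies on the cut falling at the boundary between them. Noc's amphipathic helix occupies only about the first ten residues, whereas this deletion removes nearly a third of the protein. It extends well into the conserved ParB-like N-terminal domain, removing or disrupting motifs that bind CTP and let the dimer close into a sliding clamp. These are needed for spreading from Noc-binding sites into large complexes. The supposition about the helix can therefore be entirely true without predicting this variant's behaviour.

The central helix-turn-helix and C-terminal dimerisation region remain, so some DNA binding may survive, but that is unlikely to support normal assembly. Cutting within a domain could also destabilise the protein. The blot should reveal degradation, although an intact band would not establish function.

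Fractionation cannot resolve the ambiguity. DnaA and PBP2B check the separation, but a shift into the supernatant is expected from losing the helix alone, while pelleted variant could be aggregated.

The two proteins should therefore differ. Full-length Noc should form foci associated with the nucleoid, many at the cell periphery, and partly sediment with membranes. The variant will most likely lack normal foci, giving diffuse nucleoid or cytoplasmic fluorescence, and be mainly soluble if it folds. This would not show that the helix assembles Noc on DNA. To separate the activities, delete only about ten residues or substitute the helix's hydrophobic face, confirm comparable protein levels, and measure spreading around known binding sites by ChIP, since visible foci may themselves depend partly on membrane attachment. Under the supposition, that smaller mutant should lose membrane association while retaining spreading.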